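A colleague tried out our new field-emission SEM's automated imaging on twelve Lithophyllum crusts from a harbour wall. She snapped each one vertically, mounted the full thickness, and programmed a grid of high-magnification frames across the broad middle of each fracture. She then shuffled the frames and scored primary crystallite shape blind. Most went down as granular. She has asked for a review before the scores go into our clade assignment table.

The blind scoring is sound, but the grids need moving. The middle of a crust is perithallus, where primary crystallites often look ragged or granular even when the specimen has regular rhomboidal plates elsewhere. Sharper optics and extra frames cannot correct that.

Place the grids by hand on the hypothallus, the cells that grew against the harbour wall. Where it is damaged, use the prostrate cells overgrowing a buried conceptacle roof, near the pore canal. Target boundaries between neighbouring filaments and score only the outermost wall layer, excluding radial rods and the granular lumen lining. Look face-on for thin, packed rhomboids about 0.3–0.4 µm across, and confirm them in several cells. Without any hypothallus, try epithallial and meristem side walls, entering "undetermined" if they show only irregular grains.

Keep the existing scores labelled as perithallial, and compare specimens only within one tissue. This advice rests on limited qualitative observations, and other labs report mixed results, so include a sequenced reference in the next run to check it.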